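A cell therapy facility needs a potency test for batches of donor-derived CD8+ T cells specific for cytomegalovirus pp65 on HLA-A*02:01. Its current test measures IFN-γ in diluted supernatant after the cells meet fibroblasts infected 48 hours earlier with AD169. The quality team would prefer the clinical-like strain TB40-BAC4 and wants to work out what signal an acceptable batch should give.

Establish that the new targets present the epitope before setting any acceptance limit, because a potent batch may read as background.

The reason follows from how the signal arises. Measured IFN-γ is background plus a response that depends on both T cell potency and displayed peptide. Subtracting uninfected wells removes background, and peptide-loaded wells show what the batch can do. Thus R = (infected − uninfected) / (peptide-loaded − uninfected) reports how much of that capacity infection elicits.

Display, in turn, depends on antigen supply outrunning evasion. AD169 delivers unusually plentiful pp65, which probably explains its apparent resistance to US11. With less pp65, US11 seems sufficient, although TB40-BAC4 lacks US2, US3 and US6. R can therefore approach zero for cells added at 48 hours, even with IFN-γ pretreatment, so rescaling the AD169 limit is unsound.

Test a proven batch, reading TB40-BAC4 supernatants undiluted beside AD169 controls. Findings differ among laboratories, so check timing, dose and effector preparation individually with one stock. Include co-culture from infection onward, which can work with engineered T cells.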